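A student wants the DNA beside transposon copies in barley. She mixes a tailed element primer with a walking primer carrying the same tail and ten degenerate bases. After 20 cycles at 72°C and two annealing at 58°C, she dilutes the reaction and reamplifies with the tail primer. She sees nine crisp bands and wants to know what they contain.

**What are the bands likely to be?**
They are probably true junctions between element and flank.

**Why does counting barley's many walker sites mislead?**
Each site is rarely primed. Linearly enriched junctions need one such event, whereas background needs two. This explanation is inferred, so she should run each primer alone through round one and reamplify, expecting no discrete bands.

**What should she change first if the walker alone gives bands?**
She should cut the 58°C cycles to one, because every permissive cycle lets more background accumulate.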